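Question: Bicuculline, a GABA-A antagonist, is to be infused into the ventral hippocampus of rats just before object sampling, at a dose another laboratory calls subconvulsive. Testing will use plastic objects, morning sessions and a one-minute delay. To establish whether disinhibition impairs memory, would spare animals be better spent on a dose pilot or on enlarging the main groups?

Model answer: The design inherits its assurance that the treatment leaves general behaviour alone. Such assurances may not travel, and replication cannot remove a bias shared by the treated animals. If bicuculline interrupts inspection of the objects, weak preference could be misread as failed retention.

Picrotoxin blocks the same receptors, and at a nominally subconvulsive 150 ng per side ventrally, or even 100 ng, it can reduce sampling and cause shakes in most rats without aversive stress. The evidence across laboratories is mixed, and bicuculline may differ, so choose the pilot and find out.

Watch for seizure signs from infusion through testing, for at least thirty minutes, compare sampling with vehicle, and reduce the dose until both are satisfactory. Then include counterbalanced muscimol in the main study, as the dorsal hippocampus can matter even after one minute.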